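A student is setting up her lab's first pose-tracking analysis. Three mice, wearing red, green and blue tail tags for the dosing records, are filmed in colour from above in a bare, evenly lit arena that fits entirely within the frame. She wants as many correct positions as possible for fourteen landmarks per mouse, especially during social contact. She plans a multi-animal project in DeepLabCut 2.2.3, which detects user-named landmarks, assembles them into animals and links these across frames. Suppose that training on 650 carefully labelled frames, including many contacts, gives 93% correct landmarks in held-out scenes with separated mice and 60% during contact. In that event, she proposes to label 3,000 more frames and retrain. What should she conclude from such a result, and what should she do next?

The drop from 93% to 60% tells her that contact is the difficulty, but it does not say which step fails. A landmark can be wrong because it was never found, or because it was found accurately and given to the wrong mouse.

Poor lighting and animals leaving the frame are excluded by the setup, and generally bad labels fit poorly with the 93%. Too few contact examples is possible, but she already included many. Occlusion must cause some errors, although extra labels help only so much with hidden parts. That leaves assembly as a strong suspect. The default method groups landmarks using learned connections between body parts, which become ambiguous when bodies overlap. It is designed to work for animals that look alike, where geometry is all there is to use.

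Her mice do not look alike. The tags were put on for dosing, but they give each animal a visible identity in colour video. Does she need assembly at all, then? The same three mice are always in view, and landmark names are hers to choose. There is exactly one red mouse's nose in each frame, so it can be a landmark of its own. Three mice with fourteen landmarks become 42 named points in a single-animal project. That mode returns a position for every name, with no grouping or linking stage in which to lose it. Enabling identity learning in her present project would also use the tags, but would still require generic detections to be sorted into animals, where points can be dropped.

Could a tail tag be too far from a nose to help? The network draws on a wide area around each point, so it may well manage, although tight huddles will probably produce some misplaced guesses. Since she wants as many correct positions as possible, that is a reasonable trade. I expect a gain during contact, though its size is uncertain.

She should postpone the 3,000 frames, rename the existing 650 frames' points by tag colour, as red_nose, green_nose and so on, and train a single-animal model with colour preserved. She should then score both models on the same held-out contacts, dividing correct points by all hand-labelled points so that missing and wrong-mouse predictions count as errors.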